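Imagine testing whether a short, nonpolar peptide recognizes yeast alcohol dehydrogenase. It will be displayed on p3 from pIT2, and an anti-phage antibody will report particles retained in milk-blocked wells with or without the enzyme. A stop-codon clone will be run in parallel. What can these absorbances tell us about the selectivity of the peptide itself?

A phage ELISA measures retention of the entire particle, including peptide, linker and coat. Call the milk-only signal M(long) for the standard clone and M(stop) for the control. The control displays neither peptide nor linker, so M(long) − M(stop) reflects adding both together. A large difference cannot be assigned to the peptide alone.

To test the linker's contribution, hold the peptide constant. Replace the 27-residue His/myc linker with three alanines and measure M(short). At equal virion numbers, M(long) − M(short) gives the effect of that replacement. Length and tags change together, so it does not identify a mechanism.

For one aromatic peptide that binds human IgG, the replacement removes much of the background while target binding survives. With a yeast enzyme, this is a possibility to check whenever M(long) is high and M(stop) low.

A lower blank is useful only if recognition remains. Therefore titrate both constructs on enzyme and milk, with non-displaying phage for each vector. Choose three alanines if the blank falls and enzyme wells are more distinct across dilutions, even when both absorbances decrease.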